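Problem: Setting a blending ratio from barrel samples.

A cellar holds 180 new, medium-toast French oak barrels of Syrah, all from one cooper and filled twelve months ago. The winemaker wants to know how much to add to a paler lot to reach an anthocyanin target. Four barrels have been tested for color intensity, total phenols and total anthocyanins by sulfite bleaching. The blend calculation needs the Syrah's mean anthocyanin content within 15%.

Hold off on the ratio, because four barrels probably cannot supply that mean. With this assay, matched year-old barrels can have a coefficient of variation (CV) of roughly 30–50%, about ten times that of color or phenols. The assay subtracts scaled sulfite-resistant color from total pigment color. Once about half the pigment has polymerized, the remainder is small and swings with either reading.

1. Calculate the anthocyanin CV from individual barrel means. Four values give a shaky estimate, so provisionally allow 40%, which leaves your mean uncertain by over 60%.
2. Solve n = (t × CV/15)², using the 95% t value with n − 1 degrees of freedom. A 40% CV requires about 30 barrels.
3. Before sampling that many, run HPLC or the pH-differential assay alongside bleaching on the same samples. These can give CVs of 3–10%, though the evidence is limited and the gap unexplained. If you confirm 10%, about five barrels suffice.

Then calculate the blend at both confidence limits, with both wines and the target expressed by the same assay.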